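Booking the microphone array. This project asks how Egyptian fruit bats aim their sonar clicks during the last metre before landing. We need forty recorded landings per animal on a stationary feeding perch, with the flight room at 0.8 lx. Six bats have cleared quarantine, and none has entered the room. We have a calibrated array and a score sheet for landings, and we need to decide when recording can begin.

Egyptian fruit bats can find a familiar perch in near darkness, yet may fail to learn its location there. Starting at 0.8 lx could therefore leave you with hardly any landings to record.

1. Begin at about 28 lx, because the bats probably learn the layout by sight. Let them discover the baited perch, with inaccessible fruit elsewhere to control for smell.
2. Vary release points, resting bats three minutes after landings, until each scores 80% on two consecutive days. This establishes that it knows the location.
3. Dim to 0.8 lx and require that score again. Move nothing, since the bats may now depend on memory.
4. Confirm the array booking only after this second pass, because transfer time varies. Evidence comes from few animals, so let your first bats guide the schedule.
5. Log direct and circling approaches separately, counting both as successes, because trained bats circle more in dim light. At roughly four successes in five, forty landings will take about fifty flights.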